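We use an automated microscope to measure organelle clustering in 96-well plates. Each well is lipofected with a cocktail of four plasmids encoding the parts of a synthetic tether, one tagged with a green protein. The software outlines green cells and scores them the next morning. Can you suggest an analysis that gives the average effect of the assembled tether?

Selecting green cells probably dilutes the effect with cells missing a tether part. Despite heavy DNA uptake, perhaps only a third of expressing cells show all four plasmids, and a larger dose is unlikely to rescue them. Label each plasmid distinctly, or merge constructs if imaging channels are limited. Correct bleed-through with single-plasmid wells, and derive each cutoff from wells omitting that plasmid. Average clustering only over healthy, individually outlined cells passing every cutoff. That one-third figure is a loosely established guide, so count the actual share in your images.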